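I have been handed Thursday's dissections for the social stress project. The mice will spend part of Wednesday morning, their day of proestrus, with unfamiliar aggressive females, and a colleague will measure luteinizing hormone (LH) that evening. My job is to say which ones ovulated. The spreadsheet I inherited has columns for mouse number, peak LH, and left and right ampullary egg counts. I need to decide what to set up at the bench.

What would a zero in those columns mean? Eggs keep moving, so an early ovulator could have cleared her ampullae and also show flat evening LH. I would wrongly call her blocked. I therefore need fine needles and a column for position. Whenever an ampulla is empty, I will open that entire oviduct, counting and locating every egg. Only two completely searched, empty tubes earn "none detected by collection." Downstream eggs would suggest early release, but support for that reading is limited, so I would verify it by dissecting another cohort earlier.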